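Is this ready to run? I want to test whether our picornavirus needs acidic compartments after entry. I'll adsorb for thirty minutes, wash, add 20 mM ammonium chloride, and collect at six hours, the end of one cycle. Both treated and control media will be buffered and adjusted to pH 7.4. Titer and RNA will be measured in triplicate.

Best answer: People will ask about the medium's pH, but you have matched that. My concern is that one unbroken exposure stands in for a test of every stage, although living systems often respond less as a challenge continues. Zebrafish larvae kept in a kinase inhibitor regain phosphorylation of its target despite daily replacement, possibly through feedback.

Your cells likewise reach peak viral growth already long exposed. You may see normal final titer and RNA, which would tempt you to dismiss acidification. Yet in one picornavirus that gives just that result, this dose, first added during exponential growth, sharply reduces both. Whether that reflects compensation or harm from a sudden shift is unresolved.

Add cultures with different start times before running it. Find the rise on your own growth curve and space additions about an hour apart across it, through to the plateau. Match medium changes and harvest together. From the continuous arm alone, report only that yield was unchanged under that schedule.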